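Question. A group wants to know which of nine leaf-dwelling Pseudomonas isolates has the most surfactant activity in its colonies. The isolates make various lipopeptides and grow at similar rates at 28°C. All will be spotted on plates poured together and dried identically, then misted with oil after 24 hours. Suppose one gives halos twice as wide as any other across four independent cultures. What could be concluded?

Model answer. Variation in plate moisture is an unlikely explanation, since the plates share their pouring and drying.

What matters more is that different molecules are being judged by the distance at which they can be detected. When a score depends on an extra characteristic, subjects well endowed with it seem to excel at the intended one. In visual search, for instance, distractible people can look especially good at learning to ignore a location, simply because they have more distraction to overcome.

Here the extra characteristic is mobility on agar. The leading isolate has the greatest reach, but a rival with a less mobile lipopeptide could hold more activity and be overlooked.

Among staphylococci, halos can misrank strains in this way: one with a smaller halo can have the most active extract, probably because its peptides are poorly soluble. For these pseudomonads that is a suspicion, to be checked with an assay independent of movement through the plate. Suspend unsprayed colonies of each isolate in 500 µL of sterile water apiece, vortex for 10 seconds, and measure 20 µL drops after one minute on Parafilm, with water and 1% SDS for reference. If the same isolate gives the widest drop, it leads on both counts. Otherwise, retest and report reach and recoverable activity separately.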